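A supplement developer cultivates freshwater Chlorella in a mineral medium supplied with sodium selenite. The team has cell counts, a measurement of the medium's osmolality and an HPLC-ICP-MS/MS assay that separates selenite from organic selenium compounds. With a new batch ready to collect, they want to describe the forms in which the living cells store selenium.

**Why is the customary isotonic rinse inadequate?**

It dilutes leftover medium but can leave surface-bound selenite, which is then reported as stored selenium and makes the organic fraction look too small.

**How should the team collect the cells?**

They should centrifuge (5,700 × g, 20 minutes, 4 °C), wash three times with cold solution containing 25 mM sodium phosphate at pH 7.5 (3,800 × g, 10 minutes, 4 °C), and freeze at once in liquid nitrogen. Phosphate probably takes selenite's place on the surface. The marine formulation also contains 2.4 mM NaHCO₃ and 0.6 M NaCl, without calcium or magnesium. For Chlorella, reduce the salt to match the medium's osmolality, noting that the phosphate alone may exceed it.

**How can they tell whether it works?**

Freshwater use is unvalidated, so they should give portions of one culture one, two or three washes, with or without phosphate, and analyse the extracts. Rinse liquids cannot reveal what stays bound. Selenite per cell should approach a plateau with organic selenium unchanged. Declining organic peaks suggest leakage or cell loss.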